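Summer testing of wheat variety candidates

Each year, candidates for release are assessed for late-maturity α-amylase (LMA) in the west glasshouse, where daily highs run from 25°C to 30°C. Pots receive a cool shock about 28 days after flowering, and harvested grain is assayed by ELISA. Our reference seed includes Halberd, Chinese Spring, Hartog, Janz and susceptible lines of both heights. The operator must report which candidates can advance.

1. Assign Hartog and Janz as negatives, because they seldom respond much to the shock. Halberd and Chinese Spring are the traditional choice, but their LMA-1 (7B) resistance can fail under summer shocks, producing a cutoff that passes susceptible candidates.
2. Raise replicated shocked and unshocked pots of each reference. Shock them alongside the candidates and record the temperature fall, since induction varies between runs.
3. Verify that shocking barely changes the negatives and leaves the susceptible lines clearly above them. If not, rerun, because the cutoff would be unreliable.
4. From the shocked negatives alone, calculate mean log optical density plus three standard deviations. Validate this conventional cutoff against known lines.
5. Read unshocked Halberd and Chinese Spring as the baseline, and their shocked pots as a gauge of severity. Other laboratories report conflicting outcomes, so check the difference here.
6. Retest marginal tall failures, because semi-dwarf negatives may be strict.
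7. Regrow summer-only failures without shock at 22–23°C by day and 15°C by night before rejection, because warmth followed by shock can alter rankings.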